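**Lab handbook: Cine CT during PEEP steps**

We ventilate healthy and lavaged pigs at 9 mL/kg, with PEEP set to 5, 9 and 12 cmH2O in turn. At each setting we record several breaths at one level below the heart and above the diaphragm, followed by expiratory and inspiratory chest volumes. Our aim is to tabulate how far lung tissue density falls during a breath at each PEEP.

1. Treat the raw fall as a probable underestimate. Lung here is about 3 HU denser per millimetre towards the hila, so caudal movement on inspiration replaces the original tissue with denser tissue.
2. Record three neighbouring slices at once with the ventilator cycling, because breath holds recruit lung and may change the gradient.
3. Exclude large vessels and bronchi identically, because even small remnants shift the mean.
4. Regress inspiratory mean density on cranial position to get g. Its sign decides the direction of the bias.
5. Deformably register expiration to inspiration, review the overlay, and record mean caudal displacement d. Do this for every PEEP and each ventral-to-dorsal third, because movement can differ.
6. Subtract g × d from the inspiration-minus-expiration change to remove the incoming tissue's contribution. For example, −60 HU with 3 HU/mm and 2 mm becomes −66 HU.
7. Compare tracked-tissue and fixed-plane changes in the volumes, because the correction is unvalidated and other groups' findings are inconsistent.
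8. If g or d is missing, label the fall "fixed-plane, probably conservative", so that nobody mistakes it for tracked tissue.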